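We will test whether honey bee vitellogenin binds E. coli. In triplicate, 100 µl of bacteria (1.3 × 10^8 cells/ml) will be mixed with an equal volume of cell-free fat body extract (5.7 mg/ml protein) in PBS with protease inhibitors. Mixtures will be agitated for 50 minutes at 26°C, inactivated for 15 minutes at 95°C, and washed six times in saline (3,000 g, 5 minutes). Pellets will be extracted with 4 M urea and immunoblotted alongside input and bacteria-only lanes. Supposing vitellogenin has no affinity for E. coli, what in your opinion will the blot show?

On its face, this pull-down should give a clean negative. Six washes would remove unbound vitellogenin, leaving a band in the input and none in the pellet or bacteria-only lanes.

That expectation depends on vitellogenin staying soluble, because anything that sediments will be collected with the cells. Fifty minutes at 26°C should cause little aggregation, but the mixture is then held at 95°C for 15 minutes before any unbound protein has been removed. A crude extract at nearly 3 mg/ml in saline buffer will coagulate under those conditions, and a large lipoprotein such as vitellogenin is very likely to join the precipitate. Each tube contains 570 µg of extract protein, against roughly a few micrograms in the bacteria, so even partial precipitation would dominate the pellet. The clumps will sediment at 3,000 g, survive the saline washes and release some protein into the urea.

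The controls would not expose this. The bacteria-only lane contains no vitellogenin, and triplicates would simply reproduce the artefact.

I therefore expect a vitellogenin band in the pellet lanes despite the absence of affinity, with a positive input and a blank bacteria-only lane, closely mimicking real binding. The authors should pre-clear the extract, wash the cells cold, and heat only after washing. They should also carry extract without bacteria through every step. Only a signal clearly above that control would support binding.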